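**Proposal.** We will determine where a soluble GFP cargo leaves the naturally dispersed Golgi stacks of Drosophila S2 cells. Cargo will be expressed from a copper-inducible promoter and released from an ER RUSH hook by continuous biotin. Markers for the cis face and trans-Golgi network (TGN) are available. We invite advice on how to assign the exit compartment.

**Review.** Your stacks will probably hold early and late arrivals together, and a summary of mixed groups can describe neither. In yeast, possibly misclassified transcripts give a catalogue's average chromatin profile a dip that verified members lack. Here, fresh cis cargo could pull the fluorescence centre back from the TGN, implying an earlier exit.

In HeLa cells, cargo apparently stalled at the trans-Golgi at 25–40 minutes can already be enriched in the TGN. Laboratories disagree, and fly cells need their own check. Chase for at least 60 minutes, longer if the ER has not emptied. Resolve any plateau by immuno-electron microscopy, compartment by compartment. Finally, confirm that fly furin processes a cleavable reporter, and ask whether all the secreted cargo is cut before proposing bypass.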